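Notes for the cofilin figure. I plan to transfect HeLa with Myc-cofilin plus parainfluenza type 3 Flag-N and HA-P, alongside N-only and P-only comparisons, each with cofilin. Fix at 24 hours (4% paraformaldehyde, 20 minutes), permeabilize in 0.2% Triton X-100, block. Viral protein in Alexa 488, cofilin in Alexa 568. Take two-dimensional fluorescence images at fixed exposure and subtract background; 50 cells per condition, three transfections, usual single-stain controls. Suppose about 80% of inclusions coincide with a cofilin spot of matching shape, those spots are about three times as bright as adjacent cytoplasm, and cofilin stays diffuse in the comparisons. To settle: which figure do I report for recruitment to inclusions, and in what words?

Report the 80% as the frequency of recruitment, with the threefold enrichment as its strength: "Myc-cofilin was recruited to about 80% of N–P inclusions, where its fluorescence was about three times that of adjacent cytoplasm. It remained diffuse with N or P alone (50 cells per condition, three transfections)." Show the spread between transfections.

A flat image does sum signal through depth, so could the cofilin merely lie above or below the inclusions? Diffuse cofilin there would look about as bright as its surroundings, or dimmer where an inclusion displaced cytoplasm. Separate cofilin bodies would have to sit over four in five inclusions, copy their outlines and appear only when both viral proteins are present. That is not credible as chance overlap, particularly in cytoplasm only a few micrometres thick. If anything, overlying diffuse signal makes the threefold figure an underestimate of local enrichment.

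Single-stain controls cover bleed-through, so these images support the word "recruited" as they stand.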